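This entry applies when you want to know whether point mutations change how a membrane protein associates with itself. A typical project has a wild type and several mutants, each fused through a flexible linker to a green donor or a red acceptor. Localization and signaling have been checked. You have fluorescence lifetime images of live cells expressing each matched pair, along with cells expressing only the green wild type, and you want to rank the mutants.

1. **Measure every variant as donor alone, in the same session as its pair.** A distant mutation can shift the donor's lifetime as much as FRET does, despite normal trafficking and signaling. Nobody knows why or how often, so repeat sessions that lack these controls.

2. **Compare those baselines in the same compartment with identical settings.** If one differs beyond replicate scatter, verify the construct and record its spectrum, because altered emission affects crosstalk, detection corrections and the Förster radius.

3. **Calculate E = 1 − τDA/τD within each variant.** Use its amplitude-weighted lifetimes with acceptor (τDA) and without (τD). Borrowing the wild-type reference hides FRET when the mutant's baseline is longer and exaggerates FRET when it is shorter.

4. **Titrate the acceptor at low, measured surface density, alongside a non-interacting membrane control.** Crowding also quenches donors.

5. **Confirm the ranking independently, for example by co-immunoprecipitation.** A mutant with less FRET may still dimerize.

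Share a reference only once the baselines demonstrably agree to well within the effect you seek.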